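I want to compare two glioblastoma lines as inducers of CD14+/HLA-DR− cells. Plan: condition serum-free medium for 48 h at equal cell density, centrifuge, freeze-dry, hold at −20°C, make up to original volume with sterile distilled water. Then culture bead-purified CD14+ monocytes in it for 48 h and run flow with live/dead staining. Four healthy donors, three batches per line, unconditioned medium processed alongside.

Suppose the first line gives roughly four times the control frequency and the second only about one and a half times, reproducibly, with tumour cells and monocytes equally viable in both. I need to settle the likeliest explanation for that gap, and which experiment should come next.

Equal seeding density and similar viability make cell death an unlikely explanation, and agreement across donors and batches argues against a chance difference. The processed, unconditioned control accounts for effects of the medium itself. Since the monocytes never touch tumour cells, the difference must be carried in the conditioned medium.

Could freeze-drying have destroyed the activity? It clearly has not abolished it, because the first line's medium gives a fourfold rise after exactly the same treatment. A general loss of potency would weaken both preparations. To create the gap, the second line would have to be just as strong when fresh but depend on a different, much more fragile factor. Nothing here points to that, and the usual candidates are small cytokines and growth factors that generally tolerate drying and cold storage reasonably well. Processing is therefore a poor explanation for the ranking.

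The useful question is what differs between the two media. Plausible mediators include IL-6, IL-10, TGF-β, M-CSF, GM-CSF, VEGF and prostaglandin E2, though the flow result cannot distinguish among them. They can be measured in the same reconstituted batches that the monocytes received, using a multiplex immunoassay with separate assays for TGF-β and prostaglandin E2. A good candidate will be consistently higher in all three batches from the first line, at a concentration that can act on monocytes. Its role can then be tested by blocking it in the first line's medium, with an isotype or vehicle control, and adding it to the second line's medium at the measured concentration.

The likeliest explanation is that the first line secretes more of one or more factors that drive monocytes towards the CD14+/HLA-DR− phenotype. The next experiment is to profile the two conditioned media side by side, then confirm the leading candidates by neutralisation and add-back.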